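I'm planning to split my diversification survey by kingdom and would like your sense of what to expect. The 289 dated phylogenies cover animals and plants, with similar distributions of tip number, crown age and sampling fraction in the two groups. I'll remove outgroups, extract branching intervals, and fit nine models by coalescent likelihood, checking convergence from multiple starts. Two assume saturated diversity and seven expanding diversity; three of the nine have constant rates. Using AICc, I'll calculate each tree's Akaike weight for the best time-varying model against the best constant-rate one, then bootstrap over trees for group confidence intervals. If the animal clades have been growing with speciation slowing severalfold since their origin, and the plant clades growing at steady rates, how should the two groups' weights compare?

I start from what the coalescent was built for: gene copies sampled from a large population whose size follows a smooth curve. A clade fits that description reasonably well once it has many species, but poorly near its origin, when a few lineages branch by chance. A flexible model could mistake that early noise for rate change. Still, this mainly concerns the deepest few intervals, whereas a severalfold slowdown reshapes intervals throughout the tree. To erase the contrast, the error would need to give most steady-rate trees several log-likelihood units of false support. That seems unlikely, and similar sizes, ages and sampling fractions should keep it broadly comparable between kingdoms.

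I also wonder whether picking the best of six time-varying models against the best of three constant ones tilts the comparison. It does somewhat, but the six are closely related and pay for extra parameters. With one extra parameter and no improvement in fit, the time-varying weight is about 0.27. A chance gain of one log-likelihood unit brings it to 0.5, while a real gain of five brings it to about 0.98. So I expect a baseline well above zero, with plenty of room for a true signal. The seven-to-two imbalance towards expansion matters little, because both groups really are expanding and steady growth is represented among the constant-rate models.

I would therefore expect clearly higher weights in animals. As rough estimates, moderate to large animal trees should reach 0.8 to 1, with small trees less decisive, while plants should centre around 0.3 to 0.5, with occasional high values. With 289 trees reasonably divided, the bootstrap interval for the difference should exclude zero. I would read middling plant weights as just what steady rates produce, and confirm from the fitted parameters that the animals' change is a decline.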